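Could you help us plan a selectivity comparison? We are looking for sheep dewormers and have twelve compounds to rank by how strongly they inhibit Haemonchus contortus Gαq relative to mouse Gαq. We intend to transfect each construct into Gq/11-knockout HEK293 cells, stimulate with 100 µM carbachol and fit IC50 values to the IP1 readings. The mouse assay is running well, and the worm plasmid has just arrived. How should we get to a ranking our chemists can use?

A quick ranking could label every compound mouse-selective simply because the worm protein produced no signal to inhibit. Nematode Gαq can be silent under conditions that suit mouse Gαq. Adding only the chaperone RIC-8A or only extra M3 receptor may leave it silent, even when the pair would restore a response. Begin with both.

1. Prepare 3 µg worm Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector. Deliver this with 24 µg polyethylenimine to 2.8 million cells in a 10 cm dish.
2. Check the requirement before spending compounds, because findings differ between labs and the need for both is known from only one protein–receptor pairing. Run worm Gαq with both additions, either one and neither, keeping DNA at 8 µg. Include a Gαq-free counterpart for each, plus mouse Gαq to validate the assay.
3. Wait 48 hours, then expose 50,000 cells per well in 384-well format to graded carbachol, up to 100 µM, in LiCl buffer for 40 minutes at 37 °C.
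4. Compute response = stimulated IP1 concentration − unstimulated IP1 concentration. Proceed only with a condition that shows dose dependence and beats its counterpart across three independent transfections. If none does, investigate expression and localization, and postpone the ranking.
5. Reconsider your fixed 100 µM dose. Your curve may be highest at a lower concentration.
6. Titrate the compounds against both proteins. Although mouse Gαq needs neither addition, giving it the same accessory plasmids makes the comparison fairer. Divide the mouse IC50 by the worm IC50, so that values above one favor the worm target.
7. Confirm inhibition by calcium mobilization. Potency can differ appreciably between readouts, so calculate ratios within each assay and send the chemists both sets, with the agonist doses stated.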